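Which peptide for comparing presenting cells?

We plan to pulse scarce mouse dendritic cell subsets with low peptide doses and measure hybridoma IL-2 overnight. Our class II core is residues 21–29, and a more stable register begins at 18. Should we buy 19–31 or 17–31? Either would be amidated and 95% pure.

Best answer.

You are choosing how much context to leave around a recognised site. Context can supply contacts or positioning, so removing it tends to understate activity. A mutant of the transcription factor EWS/FLI, for instance, can barely activate an isolated DNA repeat yet work on the whole promoter, possibly with help from nearby proteins.

Residues 17 and 18 are your context. Without them, a modestly presenting subset might appear incapable.

These positions, P-4 and P-3 before the core, can add severalfold to potency, probably by stabilising MHC binding, and glycines only partly substitute. Evidence is thin, but cutting them can hurt more than a rival register does, even a stable one. Buy native 17–31. Go shorter only if repeated side-by-side titrations preserve EC50 and maximum.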